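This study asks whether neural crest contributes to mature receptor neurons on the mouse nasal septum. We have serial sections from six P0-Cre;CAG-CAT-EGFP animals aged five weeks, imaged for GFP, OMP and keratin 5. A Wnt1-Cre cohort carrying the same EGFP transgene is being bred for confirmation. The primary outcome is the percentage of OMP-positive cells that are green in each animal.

We will add ROSA26-lacZ crosses for both drivers and score neurons in those. Under either driver, CAG-CAT-EGFP can leave neurons blank beside labelled cells, whereas P0-Cre;ROSA26-lacZ labels some.

A negative will count only if its reporter meets two conditions. It must recombine with a control Cre active at our driver's stage, and it must label nearly all OMP-positive cells at five weeks after germline recombination. Otherwise, we will record the result as uninformative.

Because evidence across laboratories is mixed, we will compare both reporters ourselves by antibody staining against Cre-negative controls.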